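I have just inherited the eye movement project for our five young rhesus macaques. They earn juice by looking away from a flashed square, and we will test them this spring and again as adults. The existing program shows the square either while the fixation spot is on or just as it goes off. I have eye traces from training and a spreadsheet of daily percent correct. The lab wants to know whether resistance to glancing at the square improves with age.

What would a higher percentage tell me? It could mean less reflexive capture, fewer lapses of the rule, or simply longer waiting. I need accuracy against raw processing time (rPT), which is saccade onset minus cue onset.

Capture peaks near 100 ms in macaque gap tasks and urgent human tasks, so I shouldn't borrow the 160–250 ms error timing common in non-urgent human work. Our program will rarely yield rPTs below 150 ms. Changing it matters most.

After about 1,000 ms of fixation, I'll turn off the spot as the go signal and allow movement immediately, even before the square. The square will flash for 100 ms, with 100 ms gaps and occasional 200 ms gaps mixed unpredictably among our current trials. I'll pilot until rPTs cover 0–300 ms, especially 70–170 ms, and sample later if accuracy is still climbing. Practice could mimic maturation, so at each age I need stable performance, then several thousand trials per monkey.

Fast guesses stay in as my chance baseline. First saccades within 45° of the goal are correct, those within 45° of the square are errors, and the rest get reported separately. Pooling timing conditions, I'll plot correct / (correct + errors) in sliding 30 ms bins for each monkey and age, then fit the maximum of a sigmoid falling from 0.5 and a rising sigmoid.

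My main score is recovery time, where the rising curve reaches 75%. Capture is the mean of max(0, 0.5 − accuracy) over a fixed window, say 70–170 ms. Lapse rate is one minus accuracy on each age's own plateau.

I'll bootstrap trials for confidence intervals. Results differ among labs, so I must check that our curves start near chance, the dips are well sampled, the monkeys agree, and differences survive other angular windows.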